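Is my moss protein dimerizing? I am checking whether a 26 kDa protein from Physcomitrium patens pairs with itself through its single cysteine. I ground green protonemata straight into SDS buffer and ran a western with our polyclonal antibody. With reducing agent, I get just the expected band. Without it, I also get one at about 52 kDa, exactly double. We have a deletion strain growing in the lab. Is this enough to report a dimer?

**Best answer:** Not yet, because your first suspect should be the large subunit of Rubisco. Green tissue is packed with it, it runs right there, and omitting reductant can increase its nonspecific staining by antibodies. Neither the doubled mass nor disappearance on reduction distinguishes it from a dimer.

Run your deletion strain beside wild type, both **unreduced**, and compare the signal with Ponceau staining. If the band survives deletion, it isn't your protein. If it disappears at equal loading, pursue the dimer. This behavior isn't well established across species or antibodies, so check yours.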